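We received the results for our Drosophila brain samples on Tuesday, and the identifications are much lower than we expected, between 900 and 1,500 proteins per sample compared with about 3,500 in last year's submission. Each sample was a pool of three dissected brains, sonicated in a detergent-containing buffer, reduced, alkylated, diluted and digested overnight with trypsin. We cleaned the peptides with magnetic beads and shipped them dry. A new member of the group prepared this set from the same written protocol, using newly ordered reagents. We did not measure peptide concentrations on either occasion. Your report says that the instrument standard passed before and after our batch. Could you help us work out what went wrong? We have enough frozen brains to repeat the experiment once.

The likeliest cause is peptide loss during bead cleanup, followed by poor digestion, then poor extraction. The passing standards make an instrument fault unlikely. Please keep the remaining brains frozen until these have been tested.

Peptide binding to carboxylate beads needs about 95% acetonitrile, or 19 volumes per volume of digest. This is easily missed after a dilution step, and washing with the 70 to 80% ethanol used for proteins also removes peptides. Digestion can fail if the new detergent stock is stronger, the dilution was too small or the trypsin is inactive. If you use SDS, it should be well below 0.1%, with the pH near 8. Extraction suffers when brains stick to tips or tube walls, so confirm that all three enter the buffer and disperse.

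The existing data are the quickest guide, so ask us to compare both submissions. Weak signal with normal missed cleavages suggests cleanup loss or poor extraction. Many more missed cleavages indicate poor digestion, while distorted peaks or repeating polymer signals suggest detergent carryover. Strong peptide signal with few identifications calls for checking the search settings and alkylation reagent. Meanwhile, compare the old and new reagent labels, and have an experienced colleague watch a preparation, since protocols often omit small habits.

Next, put about 200 ng of a standard digest, in your diluted buffer, through the cleanup and submit it alongside an equal untreated amount. Then have both people prepare spare fly brains side by side, saving the supernatants and measuring yield with a fluorometric peptide assay. If only one succeeds, look at handling. If both fail, suspect the reagents.

Use the frozen brains once a practice run approaches 3,500 proteins. If detergent remains troublesome, remove it before digestion using SP3 or S-Trap, again practising first. Also check whether the original binding supernatants were kept, as drying and recleaning them could recover the missing peptides.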